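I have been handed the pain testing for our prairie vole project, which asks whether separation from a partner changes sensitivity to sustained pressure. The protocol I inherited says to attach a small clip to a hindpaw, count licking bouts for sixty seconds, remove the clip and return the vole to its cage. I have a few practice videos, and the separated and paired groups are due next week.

If separated voles lick less, what could I conclude? They might hurt less, or they might be shaking the paw too much to lick it. I need shaking seconds as a main outcome beside licking. I also need to keep filming after removal, starting with five minutes and checking that controls settle within it. Extra shaking plus lingering licking would mean a stronger response. I will claim reduced pain only if responding drops, nothing replaces it and movement is intact. The evidence is slim and comes from mice, so I will examine each vole's timeline for switching.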